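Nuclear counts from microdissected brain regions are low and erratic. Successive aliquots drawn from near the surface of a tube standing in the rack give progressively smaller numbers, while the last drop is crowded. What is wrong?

The nuclei are settling. They are denser than the buffer, so the top of a standing tube empties within minutes while the bottom becomes enriched. Surface aliquots therefore read low, by an amount that depends on how long the tube has stood.

Resuspend immediately before every aliquot. Invert the tube about ten times or, for small volumes, pipette at least half the volume up and down ten times without making foam. Draw from mid-depth straight away and load the chamber at once, because nuclei also settle in the tip. Then let them sink in the chamber for a couple of minutes before counting.

To confirm the fix, count four aliquots, remixing before each. The downward trend should disappear, and with a few hundred nuclei per count they should agree to within roughly 10 to 15%. If they remain erratic, look for clumps, which sink faster and need further trituration or grinding. If they are steady but still low, rinse the homogenizer into the sample and use low-binding plastics, as small regions suffer most from wall losses.

Treat the earlier counts as unreliable, since no single correction will rescue them. Tubes that are still nearly full can be remixed and recounted using the original volume, but those with much of the top removed are now enriched and will read high.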